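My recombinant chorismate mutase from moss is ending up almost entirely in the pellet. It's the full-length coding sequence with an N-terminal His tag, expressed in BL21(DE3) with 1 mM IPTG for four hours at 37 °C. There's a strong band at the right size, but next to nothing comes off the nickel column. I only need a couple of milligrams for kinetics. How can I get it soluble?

My best bet is that you've left the chloroplast transit peptide on. Many plant chorismate mutases have one, and it often causes aggregation in E. coli. Check with TargetP and align against mature Arabidopsis CM1 and cytosolic CM2. If there's an extension, typically 40 to 70 residues, make two truncations, one at the predicted cleavage site and one just before the conserved region.

Your induction is also hard enough to cause inclusion bodies by itself. While cloning, grow the existing strain to an OD600 of 0.6, cool it, and induce with 0.1 mM IPTG overnight at 16 to 18 °C. Use those conditions for the truncations too, comparing total, soluble and pellet fractions from 10 mL cultures.

Sonicate cold in 50 mM Tris at pH 8, 300 mM NaCl, 10% glycerol and 10 mM imidazole, and elute with 250 mM imidazole. Even a faint soluble band may give you 2 mg from a litre or two.

If it stays insoluble, try a cleavable MBP or SUMO fusion, then GroEL/GroES coexpression. I'd leave refolding until last, since partly misfolded enzyme distorts kcat.

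You can check activity by following chorismate loss at 274 nm, with a blank for its spontaneous breakdown. Try adding a little tryptophan, which activates many plastid isoforms, before concluding that a preparation is inactive.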